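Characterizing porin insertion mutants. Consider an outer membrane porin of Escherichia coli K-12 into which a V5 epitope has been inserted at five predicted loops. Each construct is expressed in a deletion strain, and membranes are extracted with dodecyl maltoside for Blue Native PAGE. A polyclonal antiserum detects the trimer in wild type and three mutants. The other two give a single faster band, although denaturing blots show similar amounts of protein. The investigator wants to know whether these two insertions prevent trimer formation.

Probe the native samples with both the antiserum and an anti-tag antibody, and measure channel function separately, before diagnosing an assembly defect. An insertion may destroy dominant epitopes while subunit contacts conceal others, leaving an antiserum able to show a small species but blind to the trimer. The tag can escape detection as well. Matching denaturing signals exclude neither problem.

1. Establish that the protein reaches the outer membrane by fractionation and protease accessibility, with a periplasmic protein as the protected control. Compare detergent supernatant and pellet, since insoluble material is never analyzed.
2. Prepare two native blots from the same extract, one for each antibody. Load untagged wild type, the deletion strain, and a functional variant carrying V5 at another site.
3. Optimize each antibody under native conditions and examine short and long exposures. An anti-tag antibody may need an order of magnitude or more above its usual concentration.
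4. Collect at least 100 insertion events over at least three planar bilayers, looking for the wild-type conductance class. Run deletion-strain material alongside crude fractions. Conductance reflects assembly only where it varies with oligomer size. Add an uptake or complementation assay, ideally at native expression.
5. Where findings conflict, denature the complexes in a second SDS dimension before probing, or examine gel slices by mass spectrometry. These are logical extensions rather than validated remedies.

If either antibody gives a specific trimer band, some trimer forms. Its intensity does not reliably measure the assembled fraction, and a partial defect remains possible. Activity without a trimer band suggests a masked, rare, or detergent-sensitive trimer, or a smaller species that conducts. Impaired assembly or stability, possibly indirect, is justified as a conclusion when both probes find only smaller forms and function changes correspondingly. A single antibody supports only "not detected."

Little is known about how often complexes are missed, or whether masking or low sensitivity is chiefly responsible, so each mutant needs its own checks.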